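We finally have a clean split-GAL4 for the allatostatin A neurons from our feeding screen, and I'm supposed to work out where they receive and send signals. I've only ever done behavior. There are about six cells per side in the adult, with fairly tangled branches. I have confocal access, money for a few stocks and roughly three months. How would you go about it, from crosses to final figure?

I'd cross the split to UAS-DenMark, UAS-syt::GFP from Bloomington, marking likely input and output regions respectively. Cross separately to UAS-nsyb::GFP, since syt::GFP may mainly follow peptide vesicles and miss small synapses. Order MultiColor FlpOut (MCFO) too, to untangle individual cells.

Spend month one crossing at 25°C and practicing dissections. Fix adult brains for 20 minutes in 4% paraformaldehyde, then stain with chicken anti-GFP (1:1000), rabbit anti-DsRed (1:500) and the neuropil marker nc82 (1:30), allowing two days each for primaries and secondaries. For nsyb::GFP brains, replace anti-DsRed with anti-allatostatin A.

In month two, image about ten brains per cross at 40x in 1 µm steps, and run MCFO, starting with a 15-minute heat shock at 37°C and shortening it for sparser labeling. DenMark-rich branches with nsyb::GFP may also send signals, even without syt::GFP or peptide.

Finally, match your cells in FlyWire to check polarity and find candidate partners, remembering that peptides also act beyond synapses. Show the whole pattern, all markers, single cells and a schematic.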